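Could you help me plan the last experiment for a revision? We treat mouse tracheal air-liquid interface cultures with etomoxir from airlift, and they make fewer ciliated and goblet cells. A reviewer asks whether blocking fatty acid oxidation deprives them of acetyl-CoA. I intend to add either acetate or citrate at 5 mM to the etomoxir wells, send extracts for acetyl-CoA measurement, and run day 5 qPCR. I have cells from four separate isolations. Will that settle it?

Add wells that receive each supplement without etomoxir, and read their qPCR before sending any extracts. Either compound at 5 mM can block differentiation despite pH adjustment, conceivably because acetyl-CoA and malonyl-CoA restrain fatty acid oxidation. You could raise acetyl-CoA, see no recovery, and wrongly discard a correct hypothesis.

1. Split every isolation into vehicle, etomoxir, supplement only, and the combination. Equalize sodium and pH, and collect RNA at airlift to establish normal induction.

2. Label the respective mean log expression values V, I, S and B. Calculate (S − I)/(V − I) first, since it approximates the best rescue available. Compare your observed rescue, (B − I)/(V − I), with it. If the best available is close to zero, tell the reviewer the experiment is uninformative.

3. If a supplement suppresses the markers, dilute it until differentiation is spared, retry the rescue, and then confirm replenishment. You may find no dose that does both.

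4. In cultures without etomoxir, restrict cytosolic acetyl-CoA production from airlift. Try 2 mM benzenetricarboxylate for the citrate exporter SLC25A1 and, separately, 60 µM SB204990 for ATP citrate lyase. Neither dose is validated. Stain for mature cells at about day 10.

5. Blot for acetylated histones, because ACSS2 may maintain supply from acetate. If ciliation looks normal, try BMS-303141 or knock down either target before calling the result negative. These approaches can reduce ciliation in human airway cells.

6. Interpret poor differentiation in otherwise healthy cultures as compatible with a cytosolic shortage. Normal differentiation with demonstrated depletion weighs against it, and I would then examine protein glycosylation, another candidate that remains unproven. The mitochondrial pool stays untested either way.

Support for the supplement effect is narrow, and groups differ on the blockade for unknown reasons, so let your own controls establish what applies.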